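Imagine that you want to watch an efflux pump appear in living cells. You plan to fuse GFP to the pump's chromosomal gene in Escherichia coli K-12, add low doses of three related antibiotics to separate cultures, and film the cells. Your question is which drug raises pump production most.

First measure MICs of all three drugs for parent, fusion and knockout together. One drug cannot vouch for its relatives: on Bacillus VmlR, even a little C-terminal His6 preserves tiamulin resistance while reducing retapamulin resistance some eightfold. Parent over fusion measures the damage, and fusion over knockout measures what survives.

Could a weakened fusion still be useful? My guess is yes, provided it clearly protects and its transcript rises like the parent's at subinhibitory doses, which protection alone cannot tell you. When both hold, try filming it, with doses and mutant controls taken from the fusion strain itself.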